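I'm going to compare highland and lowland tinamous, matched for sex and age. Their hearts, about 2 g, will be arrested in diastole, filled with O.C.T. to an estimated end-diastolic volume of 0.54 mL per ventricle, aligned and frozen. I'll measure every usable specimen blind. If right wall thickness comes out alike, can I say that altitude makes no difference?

You are choosing a volume that suits living, elastic tissue, and then freezing it. A water-rich filling needs more room as ice, and a hardening wall cannot supply it.

This probably explains why the right ventricle of such hearts can split with even one stroke volume inside, and you plan about one and a half. Torn hearts must be excluded. If thinner walls tear more readily, which is plausible but unproven, the survivors will average too thick and a real difference could shrink. A null result would therefore tell you little.

Your target is about three times too large. Use half the predicted stroke volume, or 0.5 × 0.175 × M^1.05 mL for a heart of M grams. That is about 0.18 mL per ventricle for yours. Confirm on spares that the walls hold and the chambers stay outlined, then apply one fraction to both populations.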